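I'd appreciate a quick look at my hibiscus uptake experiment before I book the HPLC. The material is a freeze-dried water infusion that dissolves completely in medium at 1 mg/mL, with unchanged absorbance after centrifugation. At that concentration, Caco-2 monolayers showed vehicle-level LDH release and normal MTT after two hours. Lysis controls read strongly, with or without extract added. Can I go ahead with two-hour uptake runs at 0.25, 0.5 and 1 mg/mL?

Yes, you can. A clean top dose can mislead when an extract, typically one dissolved in ethanol, sheds hydrophobic material on entering medium. The strongest mixture may then expose cells to less of the harmful material than a weaker one does. Your infusion is fully dissolved at the highest concentration and loses nothing on spinning, so diluting it simply lowers exposure. The lysis controls also show that it isn't hiding LDH activity. It is reasonable to treat the two lower doses as tolerated.

Prepare the 1 mg/mL solution as before, in the same medium, and dilute it to 0.5 and 0.25. Run the uptake for two hours with replicate monolayers, medium-only controls and full-lysis wells. At the end, collect the medium, wash the cells and extract them for HPLC.

As routine quality control, measure LDH in that medium, calculating 100 × (treated − control) / (lysis − control) and using 10% as the limit. You don't need a separate dose-finding experiment. Recheck tolerance if you lengthen the exposure or change to an ethanolic preparation.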